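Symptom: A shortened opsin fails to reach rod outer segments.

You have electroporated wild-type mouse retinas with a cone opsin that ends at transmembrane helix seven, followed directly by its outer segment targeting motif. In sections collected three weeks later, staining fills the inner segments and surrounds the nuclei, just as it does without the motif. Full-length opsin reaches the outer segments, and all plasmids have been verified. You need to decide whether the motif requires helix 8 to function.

Possible cause: The cut may have removed a basic residue that helps anchor helix seven. Opsin can then remain in the endoplasmic reticulum (ER) while carrying a usable motif. Test this before blaming helix 8.

Remedy:

1. Inspect the native sequence immediately after helix seven for lysines or arginines. If your construct already includes that flank, pursue other folding or export faults.
2. Put the first missing basic residue back into both existing truncations. This is the decisive step, giving you neither addition, motif only, residue only, and both. Do not stop if the residue alone fails, since export may need the pair. Also pair a neutral residue with the motif as a spacing control.
3. Add helix 8 and any native lipid anchor in further, separate constructs.
4. Keep tags small and amino-terminal. A fluorescent fusion at the cut can hide the defect.
5. After background subtraction, divide outer segment signal by whole-rod signal and calculate a mean for each mouse. Do likewise for full-length opsin, an untargeted membrane protein and an ER resident.
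6. For glycosylated opsin, look for endoglycosidase H resistance beside a fully deglycosylated PNGase F sample. The ratio alone cannot tell ER from neighboring plasma membrane.
7. Repeat in rhodopsin knockout rods with fresh measurements of all three references. Delivery may fall substantially, even with helix 8 present.

Interpretation: Improvement only with residue plus motif points to masking at the junction. Expect about half of an untargeted membrane protein to reach wild-type outer segments by default, so a rise that stays below this supports ER escape without demonstrating targeting.

Limits: The evidence is confined to rhodopsin, rescue is partial, and charge has not been separated from spacing. Until your own constructs are tested, record sufficiency as undetermined and note the absent basic residue as a possible reason.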